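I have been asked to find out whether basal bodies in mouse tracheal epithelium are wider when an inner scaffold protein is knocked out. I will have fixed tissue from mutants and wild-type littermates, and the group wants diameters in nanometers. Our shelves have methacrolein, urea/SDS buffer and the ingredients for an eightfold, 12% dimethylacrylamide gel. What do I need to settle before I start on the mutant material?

An organelle does not necessarily grow by the same factor as the gel around it. With this gel and urea/SDS, centrioles in some cultured human cells expand best after 7–10 minutes of methacrolein. They lose about 15% of that size at 20 minutes and a third at 3 hours. My instinct would be to soak tissue for hours, but if basal bodies respond similarly, dividing by eight would make them all too narrow. Uneven timing might even create a difference between genotypes.

I don't know that mouse trachea behaves this way, or that a few minutes is enough for tissue. Spare wild-type material can tell me.

First, I need a reference. The human distal acetylated-tubulin ring is about 193 nm across by fourfold ultrastructure expansion microscopy, but I should get the corresponding value for mouse basal bodies by that method.

Second, I will anchor neighboring sections in 0.1% (v/v) methacrolein at 37 °C, one for 8 minutes and one for the 2 hours I would otherwise have chosen. This will be its own step before gelation, and all later handling will match.

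Third, I will denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 6.8. In briefly anchored human cells, that removes the roughly 12% deficit left by urea/SDS. I can't assume it makes up for a long soak.

Fourth, I will measure about 20 end-on distal rings per condition and divide by each gel's own factor. The longer time stays an option only if it returns the reference size. If the short sample misses as well, I will go over both denaturation and gel composition.

I will run the wild-type pilot first, then put both genotypes through together at a timed 8 minutes once that setting passes.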